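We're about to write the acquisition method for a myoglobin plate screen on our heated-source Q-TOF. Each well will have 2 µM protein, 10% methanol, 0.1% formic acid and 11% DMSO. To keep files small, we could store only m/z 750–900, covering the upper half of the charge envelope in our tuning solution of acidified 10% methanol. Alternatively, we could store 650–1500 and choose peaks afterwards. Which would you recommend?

The narrow option throws data away on the basis of a solution that lacks one of the sample's ingredients. An added solvent can move a protein's ions along the m/z axis, and whatever crosses the storage limit can never be recovered.

Your narrow range holds 19+ to 22+, so it can accommodate some gain in charge but hardly any loss. If 17+ becomes strongest, it will appear near m/z 998, and you will have saved only the tail. The whole plate would look suppressed, and modest adducts could disappear into the noise.

Take the wide range. You might expect a slowly evaporating solvent such as DMSO to push charge upwards, but at roughly 5–15% it can pull it down, including in proteins already unfolded by acid. The drop can reach two or three near 15%. For your wells, a first estimate is 0.85–0.9 times the DMSO-free average. Experience differs between labs, so confirm it before trimming anything.

Run a control with 11% DMSO under the screen's source settings. Select the adjacent states with the greatest combined intensity, make sure they include the tallest peak, and test that a one-charge move either way gives no more. You can then narrow the stored range around those states, leaving room for adducts.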